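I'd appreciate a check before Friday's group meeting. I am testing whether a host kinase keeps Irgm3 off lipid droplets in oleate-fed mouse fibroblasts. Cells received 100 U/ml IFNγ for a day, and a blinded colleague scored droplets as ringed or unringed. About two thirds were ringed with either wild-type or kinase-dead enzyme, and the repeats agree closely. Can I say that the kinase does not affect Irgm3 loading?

Counting rings after heavy stimulation is customary, but it can miss a real inhibitor. Abundant Irgm3 may outstrip the enzyme, and dim rings score the same as bright ones. Even two thirds can be a plateau, and blinding cures neither weakness. On Friday, say that ring frequency was unchanged at 100 U/ml and loading remains unresolved.

1. Most importantly, find where Irgm3 loading first becomes reliably measurable. Try 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml. The useful dose could be hundreds of times below yours, though evidence from other compartments may not transfer.
2. Run wild-type, kinase-dead and vector cells at that dose, partway up the curve, and at 100. Blot to confirm comparable Irgm3 levels.
3. Choose 20–40 droplets per sample using a lipid dye. Record rim intensity minus background, with constant settings and no saturated pixels.
4. Express each repeat as 1 − (wild-type mean / kinase-dead mean), then obtain confidence intervals across repeats.

Dimming that disappears as IFNγ rises points to masking. Equal brightness along the whole slope would justify your negative conclusion.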